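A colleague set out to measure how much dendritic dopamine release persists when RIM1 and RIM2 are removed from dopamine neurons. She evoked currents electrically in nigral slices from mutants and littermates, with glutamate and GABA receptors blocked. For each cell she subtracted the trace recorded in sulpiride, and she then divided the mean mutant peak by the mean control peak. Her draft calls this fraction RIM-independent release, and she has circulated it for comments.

The fraction is probably too high. Sulpiride identifies the receptor, but stimulated norepinephrine axons activate that receptor too, and they still have RIM. An input that barely affects controls could supply around half of the mutant response. That estimate rests on little evidence, so she needs her own measurement.

In new recordings from both genotypes, she should average three stable peaks at baseline, three after about eight minutes in 1 µM UK14,304, and three after about eight minutes in 1 µM idazoxan. The first drug is an α2 agonist that suppresses norepinephrine axons. The second is an antagonist, and it should restore the current if the decline was not rundown.

Her main figure should be 100 times the mutant mean in UK14,304 divided by the control mean in UK14,304, averaging within mice first. The original ratio belongs beside it. Similar losses in picoamperes across genotypes would support a spared input.

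She should also change the label to "UK14,304-resistant D2 transmission", because some RIM may persist and current may not be proportional to release.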